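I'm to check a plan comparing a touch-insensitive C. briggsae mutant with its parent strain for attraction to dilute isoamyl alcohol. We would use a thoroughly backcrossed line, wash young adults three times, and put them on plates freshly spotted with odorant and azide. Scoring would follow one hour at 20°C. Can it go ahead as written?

Background mutations are the obvious worry, but backcrossing largely covers that.

What bothers me is holding a mutant to normal timing, because slow and unable look alike at an early cutoff. An enzyme inhibitor that takes hours to attach permanently gets called reversible if tested too soon.

In C. elegans, touch-insensitive mec-4 worms clump for about 15 minutes after washing, probably losing the best of the gradient. If ours do too, I could report a false smell defect. Excluding the origin or counting later wouldn't replace the lost exposure.

That is only a suspicion in this species, so I'll watch both strains after a wash. If they scatter promptly, the plan can stand. Otherwise, both get 15 minutes on bare plates, or however long the slower needs, before odorant and solvent. I'll add azide 5 minutes after that, wait more than 2 hours, and base the index solely on worms trapped at the two spots.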